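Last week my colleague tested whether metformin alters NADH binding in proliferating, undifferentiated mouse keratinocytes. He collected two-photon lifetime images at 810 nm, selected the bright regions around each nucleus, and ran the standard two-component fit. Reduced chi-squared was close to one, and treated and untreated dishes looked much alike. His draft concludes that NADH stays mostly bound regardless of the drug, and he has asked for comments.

The conclusion is premature. At 810 nm, much of his "bound NADH" may be keratin, whose roughly 1.5 ns fluorescence occupies the same channel and pixels and could conceal a response. Good chi-squared values cannot exclude this. He should reimage at 720–750 nm, below the steep increase in interference near 780 nm. He should also step through 725–810 nm with keratinocytes and fibroblasts, suspecting keratin if only keratinocytes approach 1.5 ns. Some interference will remain, so he needs keratin immunoblots and ideally a controlled keratin 5 knockdown before interpreting amplitudes.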